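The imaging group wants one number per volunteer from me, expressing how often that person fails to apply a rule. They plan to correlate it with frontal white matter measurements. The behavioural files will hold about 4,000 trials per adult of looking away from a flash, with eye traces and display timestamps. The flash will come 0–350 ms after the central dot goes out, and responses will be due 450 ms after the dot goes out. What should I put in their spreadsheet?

I can't just send error percentages. When people do this task under time pressure, their earliest movements are guesses, movements about 100 ms after the flash are mostly drawn toward it, and accuracy then rises quickly to a plateau. Someone who tends to move early will collect more errors with exactly the same underlying curve. The white matter correlation could then be about response timing.

What matters most is sorting trials by how long the person had to process the flash.

1. I'll calculate that time as eye movement onset minus flash onset. Any filter that removes fast guesses must be switched off.
2. I'll score the first movement as correct within 45° of the opposite location and as an error within 45° of the flash. Other directions get their own tally.
3. I'll plot correct / (correct + errors) against processing time, using sliding bins of 40 ms for individuals and 20 ms for the pooled data, and confirm coverage of 0–300 ms. Results vary from lab to lab, so I won't borrow anyone's cutoff for the plateau.
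4. Where accuracy dips or climbs, I'll fit the maximum of two sigmoids, one descending from 0.5 and one ascending. That gives me the depth of the dip, the time to 75% correct and the plateau height.
5. I'll resample each person's trials with replacement and refit to obtain confidence intervals.

The nearest thing to the requested number is the lapse rate, which is one minus plateau height. I should tell the imaging group that rule failure is only one reading of it, since late capture by the flash could produce the same errors.

If nearly all of someone's responses sit on the plateau, their average will serve. If their curve never levels, I'll leave the cell empty and ask to try a longer deadline, sampling past 300 ms. For everyone else, I'll send the lapse rate with its interval and put recovery time in a separate column.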